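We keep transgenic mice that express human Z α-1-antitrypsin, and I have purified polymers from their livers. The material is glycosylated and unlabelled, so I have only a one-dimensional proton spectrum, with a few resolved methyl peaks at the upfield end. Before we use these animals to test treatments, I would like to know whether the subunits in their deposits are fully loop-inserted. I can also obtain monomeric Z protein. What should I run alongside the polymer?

Most people would first digest the monomer with Glu-C, since little protein is wasted. Its P5–P4 cut, though, removes four residues from the strand that enters sheet A. Nearby methyls move by up to roughly 0.3 ppm, including some of your few usable signals, so fully inserted subunits could look abnormal.

Cut at P1–P1′ with bovine chymotrypsin instead, and accept heavy losses as covalent complex. Start from Z monomer whose glycosylation matches the polymer as closely as possible. After a small trial, incubate one mole of enzyme per 1.5 moles of antitrypsin overnight at 37 °C, then stop with a cocktail of serine protease inhibitors. Isolate the free cleaved form by anion exchange (20 mM Tris, pH 8.0, 0–1 M NaCl), choosing fractions by SDS-PAGE.

With buffer and temperature matched, compare the upfield signals of valines 145, 173, 311 and 321. The evidence for liver polymers rests on few peaks, so check it by running a Glu-C sample too if you can. A mismatch confined to that sample is due to its shorter strand.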